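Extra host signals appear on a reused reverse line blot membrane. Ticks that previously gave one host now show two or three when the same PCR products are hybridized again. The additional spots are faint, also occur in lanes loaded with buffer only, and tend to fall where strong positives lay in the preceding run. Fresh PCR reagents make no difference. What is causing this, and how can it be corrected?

The cause is almost certainly incomplete stripping. Biotinylated PCR product from the previous run remains bound to the probes and is detected again, which explains the spots at former strong positives and in buffer lanes, and why fresh PCR reagents don't help.

To confirm this, take the stripped membrane through the conjugate, washes and detection without adding any PCR product, using your longest normal exposure. If the old pattern appears, the carryover is on the membrane.

Strip it twice for 30 minutes in plenty of preheated 1% SDS at 80 °C with shaking. Measure the temperature of the solution itself, as it can be well below the bath setting. If spots persist, add another wash or go up to 90 °C, bearing in mind that harsher stripping shortens membrane life. Wash for 15 minutes in 20 mM EDTA at pH 8, then repeat the blank detection. Always strip straight after imaging and store the membrane sealed and moist in EDTA at 4 °C, because drying makes bound product very hard to remove.

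If the blank detection is clean but spots return during a real run, the likely source is residue in the miniblotter or leakage between channels. Soak and brush the blotter in detergent, rinse thoroughly, use a new support cushion and tighten it evenly. Leakage shows up beside the current strong positives, so buffer lanes between samples will reveal it. Aspirate every channel before opening the blotter.

Replace the membrane if ghosts survive two rounds of stripping or the positive controls have faded. Shorter exposures only hide the problem and lose real weak hosts. It helps to dilute strong controls, keep them in the same lanes, and log each use with its image.

Don't score the extra spots as mixed meals. Rehybridize the affected products on a new or verified clean membrane, and recheck earlier runs on this one, since a ghost in an otherwise negative lane can pass for a single host.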